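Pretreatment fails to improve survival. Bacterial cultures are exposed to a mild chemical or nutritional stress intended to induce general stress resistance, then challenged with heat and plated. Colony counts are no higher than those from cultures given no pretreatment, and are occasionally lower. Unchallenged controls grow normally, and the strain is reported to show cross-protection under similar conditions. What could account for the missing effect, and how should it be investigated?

The likeliest explanation is that the pretreatment dose or timing is wrong. Too little induces nothing, while too much injures cells or prevents the protein synthesis that protection needs. The occasional lower counts hint at injury or simply slower growth. Plate each culture immediately before heating and express survival relative to that count, then try three doses for 15, 30 and 60 minutes, including one that only slightly slows growth. A slow inducer needs a longer series: mycophenolic acid can take several hours to activate sigma B fully in Bacillus subtilis, so in that case follow induction and challenge once it levels off.

Next, the controls may already be resistant. Cultures near stationary phase, recently diluted from an overnight, or stressed by centrifugation can have the response switched on. Keep cells exponential for at least four generations, use prewarmed medium and handle both groups identically.

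The challenge may also conceal protection by killing too few cells or nearly all of them. Run a kill curve, aiming for 0.1 to 1% control survival, with small, equal volumes in a water bath. Dilute out the chemical first, since carryover can increase heat killing.

The quickest discriminating experiment is to include a mild heat pretreatment, such as 48 °C for 30 minutes before 54 °C for B. subtilis. If that protects, the assay works and the original pretreatment needs adjusting. If it does not, revisit growth phase and challenge severity. Should both still fail, restreak from frozen stock and check induction with a reporter or qPCR.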